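Can a cell wear another cell's badge? Human natural killer cells do when cultured with activated T cells. They pick up the T cell protein CD3 on contact, and are then thrown out of counts as supposed T cells. A transferable marker can reflect a cell's neighbours as well as its ancestry.

**Exercise**

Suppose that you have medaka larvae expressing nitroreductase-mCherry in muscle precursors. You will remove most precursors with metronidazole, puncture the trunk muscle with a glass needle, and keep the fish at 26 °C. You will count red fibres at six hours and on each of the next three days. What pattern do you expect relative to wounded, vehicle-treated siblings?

**Solution**

The tempting prediction is fewer red fibres throughout. But ancestry is being read from a protein that could change owners. Precursors are the donors, like the T cells, and damaged fibres are potential recipients, although the route would probably be leakage from dying cells. Early counts could then overstate precursor contribution.

In larval zebrafish, existing fibres can redden within hours of wounding after ablation and then fade, probably through mCherry uptake without fusion. In medaka this is only a suspicion. If it holds, treated fish should show a brief early rise, followed by fewer lastingly labelled fibres than their siblings.

To check, add a stack before wounding and follow the same fibres, including unwounded myotomes in both groups. Borrowed label should appear only where treatment and injury coincide. Film doubtful cases every ten minutes, looking for a mononucleate cell merging with the fibre. Exclude pre-existing and transient label from repair counts, and let the vehicle fish define when lasting label should arrive.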